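In an allergically inflamed mouse lung, many eosinophils carry Ly6G, the surface protein used to target a different white cell, the neutrophil. An antibody given to remove neutrophils can reduce eosinophils too, probably directly, and neutrophils get credit for the work of both.

In mouse heart, the last exons of the triadin gene seem unique to its long messenger RNA. Yet a second RNA starts inside the gene and ends in the same exons, so PCR there counts both. In each case, a supposedly exclusive identifier has another owner.

**Exercise**

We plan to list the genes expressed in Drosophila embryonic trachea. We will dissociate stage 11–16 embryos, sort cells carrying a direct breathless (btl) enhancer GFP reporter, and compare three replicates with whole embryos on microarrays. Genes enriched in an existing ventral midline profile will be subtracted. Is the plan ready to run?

**Solution**

Not yet. One signal decides what enters the sample, so anything sharing it will be recorded under the target's name. GFP corresponds to Ly6G or the final exons, and other fluorescent tissues to the eosinophils or the second RNA. Their genes would be listed as tracheal.

Although standard for imaging, btl is a poor sorting label. Besides trachea and midline, it marks amnioserosa, lateral ectoderm and endoderm, which the subtraction leaves in place. Expect only about twofold enrichment of the tracheal marker trachealess.

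Choose another enhancer, or two labels overlapping only in trachea. Image whole embryos at high gain at every collected stage, then pilot several gates, using qPCR for markers of trachea, each other labelled tissue and unlabelled mesoderm. If off-target markers rise as much as tracheal ones, change the label again.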